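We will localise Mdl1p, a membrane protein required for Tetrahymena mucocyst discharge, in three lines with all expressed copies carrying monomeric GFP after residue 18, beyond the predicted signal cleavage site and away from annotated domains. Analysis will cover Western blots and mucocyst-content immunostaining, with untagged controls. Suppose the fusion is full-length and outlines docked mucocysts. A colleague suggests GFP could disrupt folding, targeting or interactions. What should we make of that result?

Your colleague's three possibilities predict different things, so it helps to take them separately. A badly folded membrane protein usually stays in the endoplasmic reticulum or is degraded, giving a reticular or vacuolar signal, often with free GFP on the blot. A full-length fusion outlining docked mucocysts argues against that on any scale that would matter. The blot also supports the fluorescence coming from intact Mdl1p.

For mistargeting to mislead you, GFP would have to redirect the protein from its real home to the very organelle whose discharge it controls. That is unlikely. The insertion preserves the predicted signal peptide, avoids annotated domains and should put GFP on the luminal side, away from any cytosolic sorting signals. Monomeric GFP has little tendency to cluster, and a rim around the content stain is what a mucocyst membrane protein should give. The untagged controls take care of background fluorescence.

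Disturbed interactions are harder to exclude, because a protein can reach the right membrane and still work poorly there, and all three lines share the same insertion. Docking alone doesn't demonstrate discharge. However, such a defect would mainly limit claims about function or fine distribution within the membrane, and would be unlikely to change which organelle carries the protein.

I would take the result as good evidence that Mdl1p resides on the membrane of docked mucocysts, and go ahead with the design. If you also want to call the fusion functional, compare dibucaine-triggered discharge with that of untagged cells. Because every expressed copy is tagged and Mdl1p is required for discharge, normal release would answer that directly, but the localisation is reasonable to report as it stands.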